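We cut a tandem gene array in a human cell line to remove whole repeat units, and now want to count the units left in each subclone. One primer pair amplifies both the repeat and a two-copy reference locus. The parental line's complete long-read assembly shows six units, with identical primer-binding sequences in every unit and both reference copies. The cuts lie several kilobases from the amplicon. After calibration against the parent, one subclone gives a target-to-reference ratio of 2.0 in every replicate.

Each amplifiable copy contributes equally to the calibrated signal. With N target copies, of which m fail to amplify, the ratio is R = (N − m)/2. Therefore N = 2R + m.

In unsequenced donors, m is unknown, because a variant under a primer can silence a copy and still leave a perfect integer. Such calls need independent markers.

Here, every copy descends from a unit with verified primer sites, and the cuts are far from those sites. We can take m = 0, so N = 2 × 2.0. Report four copies, with no further assay.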